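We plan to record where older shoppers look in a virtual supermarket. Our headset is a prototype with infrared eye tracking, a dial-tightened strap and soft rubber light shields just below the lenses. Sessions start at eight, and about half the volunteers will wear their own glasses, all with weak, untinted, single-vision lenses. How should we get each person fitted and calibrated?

Most people would worry about strong prescriptions distorting the image of the eye, but yours are all weak. I would think instead about putting rigid frames into a small space lined with something that bends.

A flexible part goes wherever it is pushed, and beside an optical sensor it may end up across the light source. The wearer needn't notice, since the light they see by takes a different route. The failure then follows certain people around and looks like something about them.

In your headset, frames could press the shields over the infrared illuminators. You would write off trackable shoppers and be left with a sample short of glasses wearers.

On the Vive Pro Eye, glasses tend to fold similar flaps against the lenses, sometimes leaving the view clear, and this is probably one reason calibration fails. With the flaps folded down and the headset warmed against fog, glasses wearers generally calibrate. For your prototype it is only a suspicion, so locate the illuminators, ease a pair of glasses into position, and see whether the shields cover them.

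If they do, hold the shields down and away from the lenses at every fitting, and check that the frames haven't pushed them back. Switch on early enough that both sets of lenses stay clear when worn, and calibrate with glasses on. Validate on targets spanning your shelves, since glasses may still cost accuracy and precision. When a calibration fails, take the headset off, inspect for shifted shields and mist, and refit before giving up on that volunteer.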